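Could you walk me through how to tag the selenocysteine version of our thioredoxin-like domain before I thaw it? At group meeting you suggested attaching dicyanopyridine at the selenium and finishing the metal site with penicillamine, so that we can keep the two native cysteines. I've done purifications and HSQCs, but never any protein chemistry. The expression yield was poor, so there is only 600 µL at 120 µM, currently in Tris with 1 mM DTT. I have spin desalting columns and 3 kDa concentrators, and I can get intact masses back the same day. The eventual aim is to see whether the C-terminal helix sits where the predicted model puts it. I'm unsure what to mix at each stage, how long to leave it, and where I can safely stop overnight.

You will label the selenium briefly, build the chelator with penicillamine, then add metal. Selectivity relies on selenocysteine reacting much faster than cysteine. You have only 72 nmol, so rehearse on 50 µL first, treating these conditions as starting points.

Have everything ready before thawing, because selenocysteine reoxidises quickly. Save a little for a starting mass, refresh with 2 mM DTT for 30 minutes, then spin desalt into cold, degassed buffer at pH 7.5 with 1 mM DTT. This fast labelling tolerates that much DTT, and TCEP is no substitute because it can strip selenium from unlabelled selenocysteine. Immediately add 4-fluoro-2,6-dicyanopyridine to 1 mM from a fresh 50 mM DMSO stock, leave it for ten minutes at 25 °C, and desalt into 50 mM Tris-HCl, pH 7.5, 300 mM NaCl without waiting for the mass.

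You want a gain of 127 Da. Gains of 254 or 381 Da mean that native cysteines reacted, so cut the time or reagent, or work on ice. If labelling is incomplete, reduce again and try longer. Wild-type protein, if available, should stay unmodified under the same conditions. Once desalted, the sample can wait overnight at 4 °C.

Next, add fresh penicillamine, adjusted to pH 7.5, to 0.5 M at room temperature, keeping the final NaCl at 300 mM. With too little salt or penicillamine, the reaction is slow and can leave the tag unfinished. Check after 30 minutes and, if needed, verify both concentrations before continuing longer. The finished tag adds 391 Da overall, while 259 Da means it is half built. Once it is complete, exchange thoroughly into 20 mM HEPES at pH 7, without phosphate or EDTA. This is your second safe stop. If the native cysteines normally form a disulfide, check by HSQC that it has reformed.

Concentrate to about 360 µL, including 5% D2O, and split between two 3 mm tubes. When measuring concentration at 280 nm, add 5400 M⁻¹ cm⁻¹ to the extinction coefficient for the tag. Titrate one tube with YCl3 and the other with TmCl3 to about 0.6 equivalents, following by HSQC, since much more can broaden signals and precipitate protein. The differences are your pseudocontact shifts. Fit the tensor using only the core residues, then see whether the helix shifts match those predicted by the model.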